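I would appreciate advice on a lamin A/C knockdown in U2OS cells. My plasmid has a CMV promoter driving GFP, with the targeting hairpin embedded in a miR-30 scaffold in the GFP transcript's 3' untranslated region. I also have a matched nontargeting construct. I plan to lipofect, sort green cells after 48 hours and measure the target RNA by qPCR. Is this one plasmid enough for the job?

Yes, go ahead with it. Sharing a plasmid becomes a concern when a small RNA has its own Pol III promoter alongside a strong Pol II cassette. With suppressor tRNAs, that arrangement can greatly reduce the number of responding cells behind a reassuring marker signal, although the effect on U6 or H1 hairpin output is not established. Your hairpin is cut from the CMV transcript itself. There is no Pol III gene to protect, and moving GFP elsewhere would only weaken it as a guide to hairpin expression.

Transfect targeting and nontargeting constructs in parallel with equal amounts of DNA. Set the green gate using untransfected cells, then sort live single cells through the same gate for both constructs. Size the cultures from your normal transfection rate and sorting recovery.

For each sample, subtract the Ct of a stable reference gene from the target Ct. Subtract the control's difference from the knockdown's to obtain ΔΔCt. With efficient primers, the fraction of RNA remaining is 2^(−ΔΔCt). Repeat in three independent transfections, and add a blot if you need to show protein loss.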